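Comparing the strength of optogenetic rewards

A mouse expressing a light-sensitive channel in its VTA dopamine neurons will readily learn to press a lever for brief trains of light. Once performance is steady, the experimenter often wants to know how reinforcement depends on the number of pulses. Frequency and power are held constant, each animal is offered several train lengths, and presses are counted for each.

Continuously available trains can all drive pressing to the animal's physical limit, masking their differences. Therefore, withhold reward for about 1 s after each train ends, and compare rates with those under immediate re-arming. Expect strong trains to hold up and weak ones to fall away.

Findings vary among laboratories, so pilot several waits. Three seconds may suppress all responding in mice, although rats can sustain 20 s intervals. Pilot requirements of 5–10 presses too. Ratios can collapse responding, but moderate ones can distinguish stimulation frequencies in rats. Whether they distinguish durations remains uncertain.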